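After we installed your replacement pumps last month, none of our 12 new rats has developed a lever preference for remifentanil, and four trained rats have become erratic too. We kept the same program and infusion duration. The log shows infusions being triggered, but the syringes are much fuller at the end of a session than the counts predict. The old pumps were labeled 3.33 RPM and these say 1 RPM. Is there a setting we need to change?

The slower motors are almost certainly the cause. With the same syringe and duration, a 1 RPM pump delivers 30% of what a 3.33 RPM pump does, so your rats have been getting less than a third of the intended dose. That fits the full syringes, the failed acquisition and the erratic responding.

To confirm it, trigger 20 infusions through a primed line into a tube and weigh the output, taking 1 mg as 1 µL. You should get about 30% of the expected volume. If it is much less, check the syringe size, pusher engagement and line for blockage.

These motors normally run at a fixed speed, so the options are as follows:

- The best fix is to have us exchange them for 3.33 RPM units, which restores your original dose, volume and delivery speed. Refit the old pumps meanwhile if they still work.
- A syringe with about 1.8 times the internal diameter gives the original flow, if the pump accepts it. Going from 10 mL to 30 or 60 mL brackets that, so measure the output and fine-tune the duration.
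- Making the remifentanil 3.33 times as concentrated preserves dose and timing, and is the stopgap I'd choose. Reprime the lines, and remember that the smaller infusions take longer to clear the catheter's dead volume.
- Multiplying the duration by 3.33 also restores the dose, so 3 seconds becomes 10. However, slower delivery can weaken reinforcement, and the timeout must cover the whole infusion.

Use only one correction, and label any stronger solution clearly so it never goes into a faster pump.

Before restarting, check catheter patency and make fresh drug, since remifentanil degrades in solution. Watch the first session closely, as the trained rats may have lost some tolerance. They should restabilize within several sessions. Restart the 12 new rats on FR1 without counting them as failures, and flag all data collected since the swap.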